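A uniform test underrates any candidate whose working range lies elsewhere. Fat cells adapted to 31°C, for example, reach a higher peak respiration than controls when both are tested at that temperature. At the conventional 37°C their lead can disappear, and nobody knows what limits them.

Likewise, an enzyme that attacks bacterial walls may kill nothing in near-neutral Tris buffer, yet work in slightly more alkaline Tris. Related enzymes can have other preferences, also unexplained. In both cases, the default setting helps to decide the result.

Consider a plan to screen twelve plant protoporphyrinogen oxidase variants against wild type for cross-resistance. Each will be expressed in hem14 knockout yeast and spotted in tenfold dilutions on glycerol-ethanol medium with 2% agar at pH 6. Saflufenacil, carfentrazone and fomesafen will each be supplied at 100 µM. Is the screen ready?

Again, dissimilar agents face a single condition, which may leave some barely active. The herbicides match the enzymes, and the medium matches the buffer. This recipe happens to suit carfentrazone, but saflufenacil is weak at pH 6. Sensitive and resistant strains may grow alike on it, so that true cross-resistance goes unrecognised.

Before screening, give each herbicide its own pH and dose, allowing for hundreds of times the enzyme IC50. Begin with 500 µM saflufenacil at pH 3, and keep 100 µM carfentrazone at pH 6, since acid weakens it. Titrate against wild type in twofold steps at both pH values, and select conditions that leave almost no growth. Fomesafen, although potent against the enzyme, may inhibit at neither. If so, disregard growth on those plates and assay it with purified enzyme or whole plants.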